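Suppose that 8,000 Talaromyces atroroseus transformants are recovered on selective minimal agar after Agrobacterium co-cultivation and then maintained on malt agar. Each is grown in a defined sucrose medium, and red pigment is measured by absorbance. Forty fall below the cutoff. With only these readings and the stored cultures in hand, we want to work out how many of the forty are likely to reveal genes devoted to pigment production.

Pigment per culture equals biomass times pigment per unit biomass, so failure to grow can produce a hit.

Let f be the fraction of N transformants requiring a missing nutrient, and p their chance of falling below the cutoff. They contribute Nfp hits. With overall hit rate h, there are Nh hits, so their share is fp/h.

Here h is 0.005, and starvation puts p near one. If f were 0.001, the share would be 20%, or eight strains.

Setting f to zero because selection used minimal agar assumes that each colony fed itself. Yet bacteria and untransformed hyphae shared those plates and might have supplied nutrients. That mechanism remains conjectural, so the share must be measured.

Prepare bacteria-free single-spore isolates of all forty on rich medium. Grow equal washed inocula separately for a week on rich, antibiotic-free minimal and screening media, with parental controls. For isolates needing rich medium, test amino acids, vitamins and nucleobases in pools, then singly. Divide the number whose biomass and pigment both recover by forty to estimate the share. Pale isolates with normal unsupplemented biomass remain pigment candidates, pending complementation.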